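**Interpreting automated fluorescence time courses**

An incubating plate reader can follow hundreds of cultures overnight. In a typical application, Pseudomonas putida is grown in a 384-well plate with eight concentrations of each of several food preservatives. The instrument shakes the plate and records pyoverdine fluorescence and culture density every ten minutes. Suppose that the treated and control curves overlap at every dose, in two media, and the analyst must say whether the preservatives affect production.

Extra doses and time points all inherit the limits of the well. Poor oxygen supply can restrain control production enough to conceal substantial inhibition. Before calling the preservatives inactive, regrow the strain with each, at the highest screened dose permitting normal growth, in Erlenmeyer flasks one-tenth full at 180 rpm. Run matched plates, with three biological replicates per format. Divide blank-corrected fluorescence by density, and compare treatments with their own format's solvent controls. How often wells mislead is unknown. Without flask data, confine the conclusion to microplates.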